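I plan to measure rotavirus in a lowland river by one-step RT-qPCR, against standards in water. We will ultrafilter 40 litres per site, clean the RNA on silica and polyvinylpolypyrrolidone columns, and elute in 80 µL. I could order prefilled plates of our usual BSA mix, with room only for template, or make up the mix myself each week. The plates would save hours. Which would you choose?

Make it yourself. You would otherwise be fixing a recipe before learning how it copes with your samples. Cleanup removes only some of what accompanies a target, and the remainder can depress detection while pure standards look perfect. People who analyse immune peptides by mass spectrometry may meet this when routine desalting lets through detergents and polymers that seem to suppress their signals.

Your filter will collect the river's humic substances along with the virus, and enough can get through both columns to inhibit the reaction. You could then underestimate rotavirus and miss it at lightly contaminated sites.

Leave room for T4 gene 32 protein. BSA by itself may recover a cycle at most, whereas this protein can recover about five to eight, probably by assisting reverse transcription. Add it to the bulk mix at 25 ng/µL final, with 400 ng/µL non-acetylated BSA, and use that mix for standards too. The evidence is slim and not every laboratory sees a benefit, so test each protein, both and neither on spiked extracts and spiked water. Choose the mix that fails least and lags least, then keep checking each sample for delays above two cycles.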